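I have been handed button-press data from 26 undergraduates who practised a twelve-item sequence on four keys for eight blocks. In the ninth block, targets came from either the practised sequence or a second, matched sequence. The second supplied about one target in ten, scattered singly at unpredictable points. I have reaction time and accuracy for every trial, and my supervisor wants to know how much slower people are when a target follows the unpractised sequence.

Most people would subtract median correct reaction time on practised targets from that on unpractised targets, across the whole block. Does that hold here? It would probably understate disruption if the second sequence repeated continuously, because people start adapting within two or three repetitions and must readjust when the original returns. I would then score each repetition separately.

But these unpractised targets arrive singly, with the practised sequence dominant throughout. There is no sustained run to adapt to and no return block. I will take the ordinary difference for each participant.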